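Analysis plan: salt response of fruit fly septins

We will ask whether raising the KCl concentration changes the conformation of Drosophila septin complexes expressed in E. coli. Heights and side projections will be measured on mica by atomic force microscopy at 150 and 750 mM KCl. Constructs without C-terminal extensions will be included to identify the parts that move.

The natural first analysis would score any projection lost on truncation as an extension swinging outward. However, material attached to that extension would disappear as well. A yeast septin complex from E. coli displays extension-dependent dots in high salt, probably made of host lipid. Whether fly septins or lower salt give them is unknown, so we will check.

Equal amounts of projection-bearing and bare constructs will undergo chloroform and methanol extraction and thin-layer chromatography. Controls will comprise a buffer blank, phospholipid and detergent standards, and an extracted sample whose lipid spike does not exceed the amount estimated from projection size and frequency.

Either substance will count as carry-over, with enrichment treated as a clue to the projections' identity. We will then attempt an exploratory CHAPS wash on immobilized protein, remove the detergent, confirm intact complexes, and reimage with and without lipid. Projections that wash away and return with lipid will be excluded from conformational scoring.

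If only the spike is detected, we will omit washing and analyse the projections as probable protein.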